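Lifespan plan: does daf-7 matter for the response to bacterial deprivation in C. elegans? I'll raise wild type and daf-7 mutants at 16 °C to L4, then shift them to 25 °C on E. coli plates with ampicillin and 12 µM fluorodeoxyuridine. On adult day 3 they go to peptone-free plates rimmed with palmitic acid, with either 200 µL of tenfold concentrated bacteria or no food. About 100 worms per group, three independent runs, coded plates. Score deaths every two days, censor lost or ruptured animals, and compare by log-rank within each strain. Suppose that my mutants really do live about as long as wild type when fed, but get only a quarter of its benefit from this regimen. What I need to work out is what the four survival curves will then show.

If I follow a mutant worm through this, it grows up at 16 °C, where most escape dauer, and meets 25 °C only at L4, after that decision has passed. It tends to retain eggs, but fluorodeoxyuridine prevents them hatching inside it. On day 3 it is a fed adult that suddenly finds no food, and without peptone and with ampicillin exposure, carried-over bacteria should barely grow. It roams, but the palmitic acid discourages escape, so it should remain on the plate and deprived while I score it.

Could its weak response be peculiar to total food removal? Possibly, since restriction regimens can depend on different genes. But my question and my assumed effect both concern this regimen, so that limits generalisation without changing these curves.

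I expect the two fed curves to nearly overlap, deprived wild type to shift clearly rightward, and deprived mutants to shift about a quarter as far. As a rough illustration, a 40% extension in wild type would mean 10% in mutants. That small shift may still be significant by log-rank, so I'll compare the sizes of the extensions, using a strain-by-diet interaction. The pattern would show that daf-7 is needed for most of the benefit of bacterial deprivation.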